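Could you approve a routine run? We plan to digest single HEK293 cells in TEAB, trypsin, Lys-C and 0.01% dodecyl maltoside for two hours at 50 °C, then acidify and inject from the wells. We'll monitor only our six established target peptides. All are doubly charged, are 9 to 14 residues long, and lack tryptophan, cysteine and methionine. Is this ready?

With such a spare recipe, I look for reactive groups left uncontrolled, since an analyte that changes mass drops out of the measurement. In one-well digests this can happen to cysteine peptides, probably because they remain disulfide-linked or oxidize. For discovery work, dithiothreitol in the master mix can bring them back, with acidification standing in for alkylation. Experience differs among labs, so you would check that against an untreated mix before profiling whole proteomes.

That loss requires a cysteine in the peptide being measured, however, and none of your six has one. They have no thiol to oxidize and no disulfide to open. Keep your present mix, digest for the two hours, acidify and inject as planned.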